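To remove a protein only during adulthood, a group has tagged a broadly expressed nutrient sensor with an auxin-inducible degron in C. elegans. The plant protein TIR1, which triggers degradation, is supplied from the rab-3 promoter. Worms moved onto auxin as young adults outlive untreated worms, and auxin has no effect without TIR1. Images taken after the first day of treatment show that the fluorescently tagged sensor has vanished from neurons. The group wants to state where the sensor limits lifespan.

These survival curves arise from degradation in every cell that contains TIR1, at every age when auxin is present. The affected tissues are therefore all those in which the promoter is ever active during treatment.

An early image captures only the start of that period. Transgenes using rab-3 can begin intestinal expression around adult day 5, and rab-3p::sid-1 animals can respond to intestinal RNAi. If TIR1 behaves likewise, the gut loses the sensor for most of the experiment. Removing TIR1 abolishes both depletions, so that control cannot separate them.

It follows that depletion itself must be measured in old animals. Quantify the tagged sensor in neurons, intestine, hypodermis and muscle on days 1, 5 and 10, and later if possible. Compare worms with and without auxin and TIR1, using age-matched untagged worms for autofluorescence. Then deplete the sensor with intestinal TIR1. Similar longevity makes the gut a sufficient explanation, whereas none, despite confirmed depletion, supports neurons.

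Onset may differ between constructs. Until this one is checked, assign the effect to neurons, intestine or both.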